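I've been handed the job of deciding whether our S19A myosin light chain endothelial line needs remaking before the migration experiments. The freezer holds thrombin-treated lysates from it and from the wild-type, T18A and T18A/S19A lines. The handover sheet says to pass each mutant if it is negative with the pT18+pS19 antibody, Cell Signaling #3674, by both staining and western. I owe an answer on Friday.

That rule could make me throw away a good line. Blotted S19A binds #3674 with just T18 phosphorylated, so I should see it alongside wild type, with only T18A and T18A/S19A negative. The same cells may barely stain, and native lysates wouldn't reveal this either. I need separate criteria for each mutant and assay.

I'll require S19A to be expressed, negative with a pS19 antibody, and limited to zero or one phosphate on Phos-tag gels. I have no basis for an intensity cutoff. If its identity remains doubtful, I'll sequence the insert.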